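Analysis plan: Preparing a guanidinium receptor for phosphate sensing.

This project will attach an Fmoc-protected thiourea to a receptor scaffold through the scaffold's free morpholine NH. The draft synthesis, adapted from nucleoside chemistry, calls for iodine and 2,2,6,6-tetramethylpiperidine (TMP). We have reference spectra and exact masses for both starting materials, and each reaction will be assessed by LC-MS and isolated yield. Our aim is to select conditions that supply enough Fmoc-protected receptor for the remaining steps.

We will amend the draft to use N-ethylmorpholine (NEM). The reaction passes through a carbodiimide, and when the intended partner is a secondary amine, TMP's bulk does not keep it from competing. Its adducts would be the expected principal impurities, and a smaller charge would not eliminate their source. NEM is tertiary and cannot be incorporated as a stable guanidine.

The main variable will be NEM loading, set at 5, 10 and 20 equivalents, because abundant NEM favors product without removing Fmoc. Each run will begin with scaffold (0.11 mmol) in dry dichloromethane (3 mL), followed by iodine (0.12 mmol), NEM and finally thiourea (0.10 mmol). We will sample after 15, 30 and 60 minutes at room temperature, continuing until the thiourea is consumed.

Consumption alone will not count as success. Relative to the thiourea's neutral mass, we will assign product at + scaffold − 33.99 Da and urea at −15.98 Da. A further −222.07 Da will indicate Fmoc loss.

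We will select the lowest loading on the isolated-yield plateau. Existing support is limited to morpholino nucleoside chemistry, so these pilots must precede scale-up.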